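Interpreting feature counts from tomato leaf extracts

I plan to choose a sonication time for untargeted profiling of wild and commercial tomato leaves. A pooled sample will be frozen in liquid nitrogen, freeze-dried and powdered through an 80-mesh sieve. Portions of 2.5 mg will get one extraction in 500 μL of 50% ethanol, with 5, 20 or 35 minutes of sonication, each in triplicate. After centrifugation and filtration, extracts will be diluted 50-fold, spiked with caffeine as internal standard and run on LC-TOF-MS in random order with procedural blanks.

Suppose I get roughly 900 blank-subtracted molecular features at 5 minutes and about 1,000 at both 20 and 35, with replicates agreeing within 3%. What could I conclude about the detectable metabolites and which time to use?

Brief solvent extraction is routine for soft, finely ground plant tissue, and relies on rapid wetting, short diffusion distances and excess solvent. Freeze-dried tomato leaf sieved below roughly 180 μm, at 200 μL per mg, meets those conditions well.

A single extraction could nevertheless leave compounds behind. To lower the count appreciably, retention would have to push many below the detection limit. The pellet holds only a few percent of the liquid, so a second cycle would mostly recover more of the same compounds. Wall-bound phenolics, waxes and carotenoids would remain poorly extracted, but that reflects the solvent rather than the number of cycles.

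Longer sonication could also warm the extract and create degradation products that inflate the count. These would have to supply about 100 features by 20 minutes and then stop accumulating, which is less plausible than extraction reaching completion. A cool bath and similar peak areas at 20 and 35 minutes would support the simpler reading.

The rise of about 11% exceeds the replicate scatter, so 5 minutes falls short and detectable coverage has levelled off by 20. Twenty minutes is the sensible choice, since 35 adds nothing. The result supports about 1,000 reproducible features under this solvent, dilution and ionisation method. It does not count individual metabolites, which will be fewer because one compound can yield several adducts and fragments.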